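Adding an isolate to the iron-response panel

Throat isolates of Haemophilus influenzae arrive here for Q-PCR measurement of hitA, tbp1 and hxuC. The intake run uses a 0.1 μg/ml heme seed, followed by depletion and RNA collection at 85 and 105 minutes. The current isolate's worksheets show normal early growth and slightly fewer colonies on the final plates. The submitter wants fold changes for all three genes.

1. Put both harvests on hold if the late loss repeats. Keeping just the earlier one is no remedy, because RNA can become erratic before colony numbers fall.
2. Reseed at several heme levels, including 0.1 and 2 μg/ml, in brain heart infusion with 10 μg/ml NAD for two hours at 37°C. This is the essential correction, since sensitive isolates probably exhaust their reserves early. About 2 μg/ml is a provisional choice for them.
3. Wash once in PBS with 0.1% gelatin to limit carryover. Start depletion at about 2 × 10⁷ CFU/ml in broth with NAD, 150 μM deferoxamine and no added heme.
4. Plate half-hourly through 150 minutes, because the warning may appear only after harvesting.
5. Check total RNA and target yields in independent cultures at both times, because counts cannot predict their scatter.
6. Verify that the three genes are induced, then repressed when iron and heme return, with ompP2 unchanged. This shows specific regulation.
7. Report from the lowest seed level passing every check, so that cells are starved yet dependable.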